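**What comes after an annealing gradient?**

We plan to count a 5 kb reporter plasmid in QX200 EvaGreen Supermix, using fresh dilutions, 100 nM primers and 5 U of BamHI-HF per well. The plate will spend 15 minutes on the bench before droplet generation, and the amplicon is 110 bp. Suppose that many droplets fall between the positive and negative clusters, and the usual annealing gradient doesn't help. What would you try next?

**Best answer**

Your protocol includes a step that nobody watches: the template is supposed to be cut while it waits in a mixture made for another reaction. A step like that can fall short unnoticed, because the run continues regardless, and the blame lands on whichever stage displays the result.

Here the unwatched step is linearization. Plasmid that stays supercoiled can amplify poorly, giving intermediate droplets and a low count. You could end up discarding perfectly good primers.

In this supermix, BamHI-HF leaves plasmid mostly uncut after 15 minutes at room temperature, recommended or not, but it cuts at 37 °C. The reason is unknown and the evidence is limited, so make a gel your next experiment. Prepare 22 µL reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of plasmid. Give them 15 minutes at either temperature, and run them beside uncut plasmid and a digest in the enzyme's own buffer. Provided that BamHI has a single site, which must lie outside your amplicon, the fast supercoiled band should move up to 5 kb. If the warm reaction matches the digested control, add that incubation before making droplets, and check that blanks gain no positives.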